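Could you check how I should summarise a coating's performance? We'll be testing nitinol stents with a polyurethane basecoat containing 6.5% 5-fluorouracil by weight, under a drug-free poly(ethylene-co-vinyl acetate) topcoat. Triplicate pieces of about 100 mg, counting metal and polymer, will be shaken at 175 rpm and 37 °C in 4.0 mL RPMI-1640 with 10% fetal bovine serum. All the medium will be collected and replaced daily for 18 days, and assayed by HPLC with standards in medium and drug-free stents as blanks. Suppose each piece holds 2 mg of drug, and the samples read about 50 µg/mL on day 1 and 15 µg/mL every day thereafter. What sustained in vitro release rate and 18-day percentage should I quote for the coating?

Because all the medium is replaced daily, each reading multiplied by 4.0 mL gives that day's release. Day 1 yields 200 µg, or 10% of the 2 mg load. Each later day yields 60 µg, or 3%.

A flat concentration in a small volume could mean that the medium is saturating, but 5-fluorouracil dissolves in water at roughly 12 mg/mL. Your highest reading is about 0.4% of that, and the plateau is about 0.1%. Even the entire load dissolved at once would give only 0.5 mg/mL. You are comfortably within sink conditions, so the coating sets the rate. Steady release is also what you would expect from a drug reservoir beneath a rate-controlling topcoat.

Days 2 to 18 contribute 17 × 60 = 1,020 µg. Adding the first day gives 1,220 µg, leaving about 780 µg by difference. Use the 2 mg drug load as the denominator, since the 6.5% applies only to the basecoat and the 100 mg includes metal.

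Quote a sustained in vitro release of about 60 µg per piece per day (3% of the load daily) over days 2 to 18, following a 10% first-day burst, with about 61% released by day 18.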